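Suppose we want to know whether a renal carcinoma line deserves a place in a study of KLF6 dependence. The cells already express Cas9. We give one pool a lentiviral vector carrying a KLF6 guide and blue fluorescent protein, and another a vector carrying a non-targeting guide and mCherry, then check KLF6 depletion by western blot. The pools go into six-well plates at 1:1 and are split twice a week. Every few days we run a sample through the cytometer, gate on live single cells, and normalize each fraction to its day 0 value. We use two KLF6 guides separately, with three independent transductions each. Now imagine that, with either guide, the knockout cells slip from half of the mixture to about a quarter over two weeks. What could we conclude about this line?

Let's first put a size on the shift. We go from 1:1 to 1:3 in fourteen days, a growth-rate difference of about 0.08 per day, or 1.6 doublings lost. If the controls double every day or two, that is roughly a 10–25% deficit.

Two-colour competition is most straightforward in fast-growing suspension lines, which sample evenly and carry stable, neutral labels. Our cells are adherent, but complete trypsinization and singlet gating give us the same even sampling. Could the labels explain the result? Day 0 normalization removes a fixed detection bias, though not an accumulating one. We would need BFP to cost over a tenth of the growth rate relative to mCherry, or to disappear from about two thirds of the blue cells. Both proteins are generally well tolerated, and nothing here suggests a difference that large. A colour swap would measure any small residue.

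We also rely on cutting being cheap, and cancer lines can have amplified loci where it isn't. But KLF6 would need substantial amplification, which we have no reason to suspect, and the cost of a few breaks falls mainly in the first days after transduction, while we are still preparing and blotting the pools. Two guides agreeing also makes off-target damage unlikely.

So we can conclude that KLF6 loss gives this line a moderate, reproducible fitness disadvantage in culture, and it deserves its place in the study. Cells retaining functional KLF6 probably make us underestimate the effect, and we haven't yet distinguished slower division from increased death.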